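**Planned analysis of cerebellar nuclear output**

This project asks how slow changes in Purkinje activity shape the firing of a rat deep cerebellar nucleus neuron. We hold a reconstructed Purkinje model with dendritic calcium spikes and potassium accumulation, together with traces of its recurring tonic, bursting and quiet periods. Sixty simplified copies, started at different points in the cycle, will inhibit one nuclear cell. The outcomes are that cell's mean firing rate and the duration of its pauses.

Both outcomes depend on the inputs retaining their tonic periods. Branch collapse alone draws the excitable dendrites toward the soma and can leave only bursts and silence, misrepresenting the inhibition. Added dendritic load cannot be relied on to repair this.

Each copy will therefore comprise the original soma, a slender coupling cylinder bearing dendritic channels, and three collapsed dendritic cylinders. We will scale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the full-to-reduced dendritic area ratio.

Calibration will center on coupling length, beginning at 400 µm with a 3 µm diameter and using our own axial resistivity. Immediate bursting will call for more length, whereas missing bursts will call for trials of both more and less. C will be updated throughout. The potassium accumulation coefficient will start at its original value divided by C and be fitted to tonic duration.

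Because evidence for this construction is limited, network runs will begin only after all three periods, dendritic spike timing and synaptic responses agree with the reconstruction.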